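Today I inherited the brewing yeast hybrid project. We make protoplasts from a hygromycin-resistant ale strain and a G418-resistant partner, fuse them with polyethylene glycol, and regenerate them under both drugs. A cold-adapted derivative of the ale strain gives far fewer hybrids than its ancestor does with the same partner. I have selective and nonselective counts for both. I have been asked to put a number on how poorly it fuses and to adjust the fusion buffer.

What has to happen before I see a colony? Protoplasts must merge, and then the product must rebuild its wall and keep dividing with both markers. My counts multiply those probabilities together.

I would like to assume that two nuclei sharing a cytoplasm are enough. But *Cryptococcus deneoformans* can form dikaryons and still loses most of its double-resistant colonies when one parent lacks the nuclear fusion gene KAR5. My healthy partner strain may not cover a later defect either.

So I need a measurement taken before growth. I will label the parents in different colors, treat them as usual, and score the fraction of mixed pairs that share cytoplasm, collecting enough pairs to see plenty of fusions. Derivative divided by ancestor gives F. The same comparison of dilution-corrected selective-to-nonselective frequencies gives R.

If F falls as far as R, buffer work makes sense. If F stays near one, I should investigate regeneration and nuclear behavior. R/F approximates relative outgrowth, assuming equal pairing. I cannot borrow its size from another organism, so I will also follow individual products.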